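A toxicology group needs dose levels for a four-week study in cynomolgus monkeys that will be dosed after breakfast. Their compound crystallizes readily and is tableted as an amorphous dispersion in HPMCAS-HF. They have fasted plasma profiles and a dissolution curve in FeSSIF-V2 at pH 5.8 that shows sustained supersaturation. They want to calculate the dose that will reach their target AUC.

The only fed measurement lies near the top of the fed monkey's reported intestinal range, pH 5–6, and HPMCAS-HF barely dissolves near the bottom.

Since dose = target AUC × clearance/F, everything rests on fed bioavailability, F. The dispersion improves F by raising dissolved concentration, C, above crystalline solubility, Cs. That requires release to outpace crystallization. Where the polymer stays undissolved, drug can crystallize inside the wet matrix, and higher pH downstream may not rescue it.

It follows that you need S = C/Cs across the range. Measure Cs in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0. Test tablets beside a crystalline control for five hours at 75 rpm, loading at least twice Cs, and inspect the residues for crystals.

If S stays near or below 1 at pH 5.0–5.5 while the control ignores pH, exposure may be lower and much later, especially if crystals appear. The evidence is too thin to convert S into F, so obtain fed exposure from a 48-hour fed/fasted crossover before fixing doses.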